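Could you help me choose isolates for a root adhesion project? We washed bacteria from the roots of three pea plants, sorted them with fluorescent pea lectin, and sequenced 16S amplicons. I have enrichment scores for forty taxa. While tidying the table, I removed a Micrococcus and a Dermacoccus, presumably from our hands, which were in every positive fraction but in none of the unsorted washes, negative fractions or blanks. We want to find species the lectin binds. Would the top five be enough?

Test those five, and add the two you removed. Sorting can reveal binders too rare to detect in a wash, and even cells from your hands may have been collected because they bind. Their recurrence with clean controls justifies a test, though it guarantees nothing. Leave both unscored, since a pseudocount would determine their enrichment. Grow the species matching each variant, stain at your sorting concentration, and accept binding only if competing mannose reduces it. Report any that pass as binders detected only after sorting, without claiming that they inhabit roots.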